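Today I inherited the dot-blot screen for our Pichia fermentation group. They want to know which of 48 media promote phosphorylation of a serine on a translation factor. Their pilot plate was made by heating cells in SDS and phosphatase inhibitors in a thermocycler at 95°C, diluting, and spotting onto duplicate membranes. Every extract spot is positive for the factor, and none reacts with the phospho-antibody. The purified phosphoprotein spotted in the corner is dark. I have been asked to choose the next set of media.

What has actually been controlled here? The corner spot never saw the thermocycler, so it only vouches for detection. Hot SDS can leave a protein detectable while erasing its phospho-signal, inhibitors notwithstanding, and spotting the extract would not change that. More media could just give me more blanks.

I'll first freeze paired pellets from one culture. One gets the plate protocol. The other gets three one-minute rounds with glass beads, with cooling, in cold Tris-saline containing 1% Triton, 50 mM NaF, 5 mM EDTA, and protease inhibitors. After adding SDS buffer, I'll hold half unheated and give half five minutes at 95°C. Then I'll spot equal protein at matched detergent concentrations and compare phospho-to-total ratios.

If only beads yield signal, the pilot needs repeating that way, without heat if heat removes it. Dots hide cross-reactions, so I'll also want a correctly sized, phosphatase-sensitive band on a gel. If nothing appears, I'll spike the standard in before lysis to check recovery. The precedent is thin, so I won't change the protocol without seeing a difference.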